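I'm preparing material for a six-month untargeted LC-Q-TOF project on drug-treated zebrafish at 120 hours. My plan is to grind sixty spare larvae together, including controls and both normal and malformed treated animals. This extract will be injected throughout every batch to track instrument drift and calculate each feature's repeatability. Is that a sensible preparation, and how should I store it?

Combine all sixty and mix thoroughly, so every aliquot is identical. Pooling causes trouble when profiles must be matched to deformities, because it averages metabolically different animals. For that work, one larva can give about as many usable features as ten, though labs disagree and you would compare both locally.

Your extract is a technical reference, so blending is exactly what you want. Dilute it to match your study samples' concentration, freeze single-use aliquots at −80 °C, and run them in every batch.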